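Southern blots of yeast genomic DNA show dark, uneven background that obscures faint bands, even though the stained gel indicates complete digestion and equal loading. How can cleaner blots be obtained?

Since the gel looks good, the likeliest cause is uneven blocking or probe distribution, especially if the membrane dries anywhere. Prehybridize for at least an hour at 65°C in Church buffer (0.5 M sodium phosphate, pH 7.2, 7% SDS, 1 mM EDTA), using about 10 ml per 100 square centimetres. Remove bubbles, separate overlaps with mesh, and dilute the denatured probe in warm buffer before adding it.

Next, suspect the probe. Remove unincorporated label on a spin column and use about a million cpm per ml. For DIG probes, use at most 25 ng/ml in the kit buffer at its recommended temperature, and spin the antibody to remove aggregates.

Washing may also be inadequate. Use generous volumes, twice for 10 minutes in 2× SSC with 0.1% SDS at room temperature, then twice for 20 minutes in 0.2× SSC with 0.1% SDS at 65°C.

The pattern helps you choose. Blotches suggest drying or poor mixing, speckles suggest particles, and overall haze suggests excess probe or weak washing. Smearing confined to lanes calls for a gel-purified probe free of repeats.

If your blot is still damp, try rewashing it first. Before using more samples, hybridize a blank scrap of membrane, and if that still darkens, switch to fresh buffers and another membrane lot.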